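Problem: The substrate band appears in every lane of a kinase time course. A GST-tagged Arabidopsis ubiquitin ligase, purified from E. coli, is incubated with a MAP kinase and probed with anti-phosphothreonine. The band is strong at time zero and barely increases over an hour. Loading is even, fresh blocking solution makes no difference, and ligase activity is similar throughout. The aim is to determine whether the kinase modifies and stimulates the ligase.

Possible cause: The ligase may have been phosphorylated during expression. Occupied sites and existing activation would flatten both readouts, and subtracting time zero cannot recover the hidden response. The prevalence of this problem has not been established.

Remedy: Make a dephosphorylated starting material.

1. Save untreated protein, and run a phosphatase-free mock throughout.
2. Titrate lambda phosphatase until the band fades no further, allowing two hours at 30°C in its buffer plus 1 mM MnCl₂.
3. Repurify the ligase, or add orthovanadate to every sample if the downstream enzymes tolerate it.
4. Repeat the kinase reaction on this material, including an inactive kinase control.
5. Measure the phosphothreonine-to-GST ratio and the activity of equal ligase amounts at each stage.

Interpretation: When both readouts decline and the kinase restores them, stimulation by phosphorylation is likely. Activity loss in the mock indicates handling damage. A band that resists phosphatase suggests nonspecific antibody binding or inaccessible sites. Map and mutate the sites before reporting a strict requirement.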